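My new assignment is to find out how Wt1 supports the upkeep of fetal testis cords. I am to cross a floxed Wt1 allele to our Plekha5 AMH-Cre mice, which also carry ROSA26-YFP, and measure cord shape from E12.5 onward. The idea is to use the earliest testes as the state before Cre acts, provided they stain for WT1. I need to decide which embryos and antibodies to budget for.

WT1 staining cannot certify that stage. In mixed C57BL/6–129 mice, this driver turns on YFP in essentially all Sertoli cells by E12.5, unexpectedly early, yet protein from floxed Nr5a1 remains then and is gone at E13.5.

Why the gap? Existing RNA and protein might outlast excision, or the reporter might recombine before the target. The cause isn't established, but my decision is the same either way: I date Cre activity by YFP and protein loss by staining.

That protein schedule belongs to NR5A1 and may not fit WT1. Reporter results also differ between labs, so I will immunostain our Cre-positive, Wt1 wild-type testes for YFP at E12.5 and E14.5 and compare the labeled Sertoli fractions. Even partial labeling at E12.5 disqualifies my baseline. If I then need the onset, I can try E11.5, checking whether it is negative.

Separately, I will co-stain WT1 and YFP across stages in mutants and Cre-positive wild-type controls. I am ordering both antibodies and budgeting as though Cre is active by E12.5.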